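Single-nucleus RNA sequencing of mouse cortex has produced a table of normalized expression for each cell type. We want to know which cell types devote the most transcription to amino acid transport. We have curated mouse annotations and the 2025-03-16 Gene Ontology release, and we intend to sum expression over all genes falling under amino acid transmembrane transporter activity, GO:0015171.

Consider how a gene enters that sum. A curator attaches it to a term and records an evidence code. Separately, the ontology connects that term to broader ones through is_a links. Software then follows those links upward.

The inferred membership therefore rests on the annotation and on every link along the path. The evidence code supports only the annotation, so one wrong link admits false members however strictly we filter evidence.

This release contains such a link. Glutamate-gated ion channels, GO:0004970, descend from GO:0015171, although glutamate only opens them and inorganic ions pass through.

Write the score as S = T + F, where T is expression from true transporters and F is expression from wrongly admitted genes. The false share is F/(T + F). Cortical neurons express these receptors abundantly, so F could change the ranking of cell types. Deeper sequencing will only measure it more precisely.

Because F enters through terms, we remove it through terms.

1. Let D(t) denote a term t together with its is_a descendants. List D(GO:0015171), with definitions and directly annotated genes.
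2. For each term supplying genes, ask whether its definition requires an amino acid to cross a membrane. Trace failures toward the root to find where each misplaced branch begins.
3. Form the allowed set A by subtracting those branches. With the known fault alone, A = D(GO:0015171) − D(GO:0004970).
4. Select genes with at least one curated, direct annotation in A. This preserves genes with independent support and avoids errors stored in propagated tables.
5. Tabulate families, confirming that Gria, Grik and Grin receptors have left while carriers such as Slc1a2 remain.
6. Recompute the sums.

The drop in each score shows how much the pruned branches contributed. One known fault says little about how common others are, so repeat step 2 for any new class or release.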